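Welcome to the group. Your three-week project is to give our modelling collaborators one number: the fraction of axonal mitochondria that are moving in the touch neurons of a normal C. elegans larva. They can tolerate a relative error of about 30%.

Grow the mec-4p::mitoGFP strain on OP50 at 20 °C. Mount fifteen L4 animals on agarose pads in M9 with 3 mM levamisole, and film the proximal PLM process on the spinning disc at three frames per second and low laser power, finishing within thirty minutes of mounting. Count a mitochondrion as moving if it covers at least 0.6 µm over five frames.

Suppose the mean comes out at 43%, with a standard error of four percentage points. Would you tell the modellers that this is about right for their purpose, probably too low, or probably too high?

With 30% tolerance, 43% is acceptable if the truth lies between about 33% and 61%. The standard error is small against that range, so my concern is bias. Mitochondria in established axons are mostly anchored, with typical moving fractions of roughly 10 to 30%, so I need to ask whether this procedure could inflate the count.

Could the movement criterion do it? Five frames span 1.33 seconds, so it demands about 0.45 µm per second. A loose threshold admits jitter and a strict one loses slow runs. This one is well above localisation noise and should lose movers, unless the animal itself shifts. Low laser power likewise limits damage at the cost of missing small, dim movers. Neither explains a high value.

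Recording length could. A very short film misses intermittent movement, while a long one keeps collecting new arrivals and counts each anchored mitochondrion only once. Here a single brief run qualifies, and the film length is unspecified.

Then there is levamisole. My first instinct is that anaesthetic suppresses transport, making 43% too low, and a heavy, prolonged dose probably would. But levamisole is a cholinergic agonist that contracts muscle, and it does not deplete ATP as azide does. At 3 mM for under thirty minutes, I doubt that transport has run down. Excitation and mechanical stress might instead mobilise mitochondria, and residual twitching could pass for runs. Those are risks I cannot establish from this mean, but they leave me no grounds for correcting upward a value that is already unusually large.

I would tell the modellers that 43% is probably too high, with about 70% confidence and less certainty about the cause. Before they fix the parameter, I would film a few larvae immobilised without drug, using polystyrene beads, and score both sets as the fraction moving within the same short window.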